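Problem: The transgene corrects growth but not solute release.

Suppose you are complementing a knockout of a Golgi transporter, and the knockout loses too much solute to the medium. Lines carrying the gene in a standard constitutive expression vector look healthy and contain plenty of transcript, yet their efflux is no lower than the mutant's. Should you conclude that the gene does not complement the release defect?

Make lines that use the gene's own promoter, and measure their efflux beside wild type and the knockout. Heavy expression can itself raise release. With the Arabidopsis phosphate transporter ERD1A, strong 35S expression repairs growth yet gives double to triple the normal efflux, matching or exceeding the knockout, whereas the native promoter brings it back to normal. Not every transporter does this, and for other solutes the question is open, but healthy growth cannot tell you which case you have. Withhold the verdict of failed complementation until you have assayed the new lines.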